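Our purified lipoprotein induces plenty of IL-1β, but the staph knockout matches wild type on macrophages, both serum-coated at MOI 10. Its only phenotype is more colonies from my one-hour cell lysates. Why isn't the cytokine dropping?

Those extra colonies may be the explanation. If the macrophages take up more of the serum-coated knockout, and ingested bacteria drive release, the larger internal dose could offset weaker stimulation per bacterium. Equal MOI only matches what you add, and losing a surface protein can change opsonization. The counts could also reflect better early survival, more adherent bacteria or less clumping, so check that they really mean uptake.

The other strong possibility is redundancy. Staph makes dozens of lipoproteins that activate TLR2, so one can be potent when purified yet dispensable in the whole organism. Release may also be limited by toxin-driven inflammasome activation rather than priming. Finally, if your protein came from E. coli, endotoxin could account for its activity.

I would compare wild type, knockout and ideally a complemented strain at MOIs of 1, 3, 10 and 30, with and without serum coating. Spin them onto the cells, allow 30 minutes, then kill extracellular bacteria with gentamicin, or lysostaphin for S. aureus. Wash well before lysing at one hour, since carryover kills the released bacteria, and collect IL-1β from parallel wells at about six hours. Inside/outside staining at 30 minutes will separate uptake from survival.

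Then plot IL-1β against intracellular CFU rather than simply dividing, because the response is rarely linear. If the knockout gives less at matched uptake, the phenotype was probably masked, and you can use those adjusted inocula. A gap seen only without serum isn't enough, because opsonization can also change signaling and even suppress IL-1β. If loads are hard to match, test both strains with and without cytochalasin D, confirming by staining that it blocks uptake. Lower release supports masking, while unchanged release argues against it. Measure TNF in the same supernatants too, as it can reveal a priming defect that IL-1β misses.

If the curves overlap, redundancy is likeliest. An lgt mutant will test the contribution of lipoproteins as a class, while TLR2 blockade and a TLR4 inhibitor will show whether your preparation is acting as a lipoprotein or through endotoxin.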